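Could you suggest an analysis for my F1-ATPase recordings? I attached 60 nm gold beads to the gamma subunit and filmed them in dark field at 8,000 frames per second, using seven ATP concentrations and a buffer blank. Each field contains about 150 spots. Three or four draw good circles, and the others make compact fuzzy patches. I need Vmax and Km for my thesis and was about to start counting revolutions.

Three or four circles among 150 spots suggests that many of your rotors are hiding in the fuzzy patches. Visible circles can run slow, depressing Vmax by perhaps a fifth while Km and the fit look normal. Evidence for that size is limited, so check it on your setup. Counting revolutions in the patches will not help, because noise near the center erases turns.

1. Track everything, excluding doublets and tracks that switch beads.
2. Compute the two-sided power spectrum of x + iy, with F in the motor's direction and R opposite.
3. Score sum(F − R)/sum(F + R) up to 4,000 Hz, starting at 10 Hz or 5% of the typical speed, whichever is lower.
4. Fit a Gaussian to F − R over the longest spinning stretch. Its center is the speed.
5. Accept scores of at least 0.15 overall and 0.2 while spinning, with the Gaussian holding at least 80% of the area. Tighten until your blank is nearly empty.
6. Average by concentration and fit Michaelis-Menten kinetics.

Finally, compare the circles' spectral speeds with those of the other rotors.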